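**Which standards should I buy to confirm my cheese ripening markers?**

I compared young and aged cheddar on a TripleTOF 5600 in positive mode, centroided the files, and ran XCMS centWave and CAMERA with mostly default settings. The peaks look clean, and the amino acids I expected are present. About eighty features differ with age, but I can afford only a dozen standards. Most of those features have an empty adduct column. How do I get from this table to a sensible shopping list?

Most people would subtract a proton from every m/z and search a database. That risks buying the wrong compound whenever a feature is really an adduct or fragment, so first recover the evidence for your masses.

The empty column probably traces back to `prefilter = c(3, 100)`. It requires three scans reaching 100, and centroided TripleTOF companion ions often fall short. Your main ions survive, but CAMERA can do nothing with a solitary [M+H]+. A lower `snthresh` will not help, because the prefilter has already acted.

1. Use your amino acids as controls. Find their co-eluting adducts and fragments in the raw scans, and add other known compounds until you cover weak, strong, early and late peaks.
2. Make the essential change by repicking with `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`, adjusting the width to your peaks. It will be slower, and the table may more than double.
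3. Raise the prefilter and `snthresh` gradually, stopping before control ions disappear.
4. Apply `groupFWHM`, and see whether adding `groupCorr` breaks up control pairs. If so, lower its cutoff, since true partners need not have matching shapes.
5. Tally correct control masses. Trace failures to missing peaks, split groups or incomplete adduct rules.
6. Treat markers that remain alone as provisional [M+H]+, or try findMAIN or mzAdan and vet their extra suggestions.
7. Before ordering, overlay each candidate's ion chromatograms to exclude neighboring compounds. Question odd mass errors too, as a supposed potassium adduct reading about 9 mDa low may be [M+Ca-H]+.

Then rerun your statistics, search the neutral masses, and buy the best-supported candidates. This approach has had little testing across laboratories and says nothing about false discoveries or quantitative precision, so check that your controls actually fare better than in your original run.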